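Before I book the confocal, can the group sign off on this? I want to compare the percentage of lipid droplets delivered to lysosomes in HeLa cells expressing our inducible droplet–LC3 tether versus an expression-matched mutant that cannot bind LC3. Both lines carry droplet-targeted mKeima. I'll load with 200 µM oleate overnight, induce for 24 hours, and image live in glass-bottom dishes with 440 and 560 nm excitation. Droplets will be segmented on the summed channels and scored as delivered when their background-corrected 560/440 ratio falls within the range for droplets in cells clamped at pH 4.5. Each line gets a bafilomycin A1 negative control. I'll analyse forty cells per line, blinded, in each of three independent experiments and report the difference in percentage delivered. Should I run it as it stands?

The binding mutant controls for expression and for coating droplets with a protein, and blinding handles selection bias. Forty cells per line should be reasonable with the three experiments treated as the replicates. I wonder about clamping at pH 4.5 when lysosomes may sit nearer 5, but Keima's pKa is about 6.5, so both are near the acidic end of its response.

This comfort depends on lysosomes full of lipid staying near pH 5, which I haven't measured in either line. With that pKa, about 99% of Keima is in its acidic form at pH 4.5 and 97% at 5, but only 76% at 6 and half at 6.5. A delivered droplet in a weakly acidic lysosome could fall outside my window, and a difference in acidity between lines would then distort the difference in delivery.

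The titration curve can't tell me whether the lines differ. That piece is a finding from limited experiments with synthetic tethers, which no calculation would supply. Driving droplets into lysosomes can weaken their acidification, so I risk missing most in the active line. The size of that undercount isn't established.

I won't run it unchanged. I'll add tagged LAMP1 and a spectrally separate neutral lipid stain, keeping forty cells per line and three blinded experiments, and count droplets enclosed by LAMP1 in three dimensions. The share of enclosed droplets that pass the pH 4.5 criterion will show how much Keima misses in each line. I'll report the difference in percentage enclosed at 24 hours, with the ratios alongside, and state that it excludes droplets already digested or exported.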